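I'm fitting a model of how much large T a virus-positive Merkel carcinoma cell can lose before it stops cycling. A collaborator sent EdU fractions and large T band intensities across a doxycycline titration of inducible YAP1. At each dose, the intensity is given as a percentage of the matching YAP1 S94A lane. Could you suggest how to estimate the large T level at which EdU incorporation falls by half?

Such percentages come from dividing one induced lane by another, assuming that the TEAD-binding mutant leaves large T unchanged. However, S94A can raise it, which would make cells seem to tolerate more loss than they do.

Before fitting, request blots that include same-vector inducible GFP and uninduced cultures of every line. At each dose, divide each construct's induced/uninduced ratio by GFP's. Fit EdU against the corrected wild-type values, and read off the halfway point. Plot S94A separately. Evidence for its rise covers few lines, so no standard correction factor can replace these measurements.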